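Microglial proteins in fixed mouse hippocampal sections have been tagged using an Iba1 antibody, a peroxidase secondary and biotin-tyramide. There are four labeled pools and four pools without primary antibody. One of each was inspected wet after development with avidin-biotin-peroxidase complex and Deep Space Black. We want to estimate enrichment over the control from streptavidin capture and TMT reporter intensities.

A reporter intensity is proportional to B × E × C, where B is the amount of biotinylated protein, E is extraction efficiency and C is capture efficiency. The biotin was attached covalently before staining, so any interference should act through E or C. Sonication and an hour at 99 °C in 4% SDS with 1% deoxycholate extract the protein and probably denature avidin. Hence log(stained/unstained) should be near zero, and discarding inspected pools merely loses replication.

Process all eight pools this way, in separate channels. Because the mechanism is unproven, check that these log ratios resemble those between unstained pools.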